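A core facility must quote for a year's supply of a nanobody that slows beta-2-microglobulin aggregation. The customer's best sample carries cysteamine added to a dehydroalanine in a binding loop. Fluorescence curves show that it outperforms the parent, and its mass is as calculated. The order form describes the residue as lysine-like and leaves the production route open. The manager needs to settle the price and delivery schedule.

**1. Why would the usual quote, for simply expressing a lysine mutant, be unsafe?**

It prices a protein that may lack the improvement, or even the parent's activity. The customer tested a mixture of D and L epimers whose loop may also have changed shape. Expression delivers only L-lysine, and exposing it to the reagents need not restore the gain.

**2. What should the price and schedule cover?**

They should cover cysteine precursor expression, reduction, desalting, both reactions, purification, LC-MS and an activity assay for each batch. Calculate the precursor needed as the ordered amount divided by the fractional recovery in a pilot. Per mole of protein, provisionally allow 500 moles of 2,5-dibromohexanediamide and 500–1,000 moles of cysteamine. These are small-scale conditions, so confirm them before committing.

**3. When can the facility offer the cheaper route?**

It can do so once lysine equals the adduct in dose response and mechanism, tested alongside the parent and chemically treated lysine mutant. Too little is known to assign odds to that outcome, so the quote should not count on the saving.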